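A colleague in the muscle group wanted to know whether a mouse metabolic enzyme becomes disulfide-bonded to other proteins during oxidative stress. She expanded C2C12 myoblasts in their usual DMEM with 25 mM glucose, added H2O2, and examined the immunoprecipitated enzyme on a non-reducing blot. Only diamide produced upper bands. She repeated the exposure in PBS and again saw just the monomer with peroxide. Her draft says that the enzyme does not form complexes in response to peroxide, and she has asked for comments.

The conclusion is premature, because both attempts used cells raised in high glucose. Glucose feeds NADPH production, and NADPH powers the thioredoxin and glutathione systems, which may break disulfides before they accumulate. The PBS repeat addresses scavenging by the medium, but a brief spell in buffer is no substitute for growing the cells differently. I recommend the following experiment.

1. Grow myoblasts in DMEM with 5.6 mM glucose, 10% fetal bovine serum and 2 mM glutamine, and deliver the peroxide in low-glucose medium. This is the change that matters most. No adaptation period is established, so try one night and several days.
2. Carry 25 mM cultures alongside. Leave a dish untreated in each medium to see whether glucose limitation itself oxidizes the enzyme.
3. Titrate H2O2 and harvest early, including a point near 15 minutes, because complexes can fade within an hour. Keep diamide as the positive control, starting around 200 µM.
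4. Incubate the cells in PBS with 100 mM N-ethylmaleimide for five minutes at 37°C, then lyse them with 100 mM iodoacetamide present, so that free thiols cannot react during handling.
5. Immunoprecipitate the enzyme, since little of it may be oxidized. Run each sample with and without reductant, and look for sharp upper bands that return to monomer on reduction.
6. If only diamide works, verify peroxide exposure with a marker such as phosphorylated CHK2. Then try continuous generation with glucose oxidase, which may give a faint signal, or inhibit thioredoxin reductase with auranofin, which may give a different band pattern.

Her enzyme may still prove unresponsive. The glucose effect has only slender support, from overexpressed p53 in a human line, and its mechanism is unproven. Proteins such as 2-Cys peroxiredoxins oxidize readily even in high glucose. The paired cultures will show what holds in myoblasts, and the draft should give the glucose concentration beside the result.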